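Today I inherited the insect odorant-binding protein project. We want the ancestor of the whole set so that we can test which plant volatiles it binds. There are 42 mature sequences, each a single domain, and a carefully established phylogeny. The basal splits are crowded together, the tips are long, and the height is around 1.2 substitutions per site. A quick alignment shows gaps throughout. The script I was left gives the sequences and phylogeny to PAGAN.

My target is the root, and that decides things. With this much divergence, this shape and so many gaps, handing PAGAN the correct tree can spoil the deepest node even as most others improve. Swapping in Clustal Omega would carry the same risk. If I keep either, it has to estimate its own guide tree.

I'll make MAFFT L-INS-i my main aligner, with `--localpair --maxiterate 1000`, as it tends to do better at the root. For a second opinion I want PRANK with our phylogeny, since there the tree helps at all depths.

The phylogeny still belongs in the reconstruction step for both alignments. I'll trim nothing, request marginal states and infer indels by likelihood. Then I'll mark every disagreement as uncertain and compare lengths with the living proteins. An inflated ancestor would make me suspect underalignment, where equivalent residues land in different columns, which seems costlier than packing columns too tightly.

These expectations come from idealised simulations. If the choice looks close, I'll evolve artificial sequences on our tree with plausible indel rates and count each pipeline's extra, missing and wrong root residues.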